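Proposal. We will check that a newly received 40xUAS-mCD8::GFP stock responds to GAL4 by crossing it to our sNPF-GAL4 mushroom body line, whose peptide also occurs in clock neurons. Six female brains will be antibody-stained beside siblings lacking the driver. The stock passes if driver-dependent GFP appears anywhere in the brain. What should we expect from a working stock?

Review. Background staining is the customary objection, but the siblings cover it. More interesting is the reliance on a label that may omit part of its expected population. Such omissions mislead when darkness is taken as evidence, as when mouse cortical neurons missed by a small tracer injection are assigned to another class.

Omissions are likely here. With this reporter, one sNPF-GAL4 line reveals about zero small ventrolateral or dorsolateral clock neurons per female hemisphere and under 0.5 of each in males, although peptide maps show four and two. But your criterion is signal anywhere, and dark clock cells cannot cancel bright mushroom bodies. Expect a working stock to give clear mushroom body labeling that the siblings lack. Stain the six brains as proposed and accept the stock on that result.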